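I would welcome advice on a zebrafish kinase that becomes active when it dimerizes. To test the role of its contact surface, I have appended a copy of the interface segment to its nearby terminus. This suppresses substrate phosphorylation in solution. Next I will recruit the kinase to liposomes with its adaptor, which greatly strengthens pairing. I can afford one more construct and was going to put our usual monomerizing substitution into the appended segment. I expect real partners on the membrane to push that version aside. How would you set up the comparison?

Spend that construct on a scrambled segment. Your substitution breaks a dimer in which both subunits carry it. In the appendage it damages only one side of the contact, and the linker keeps that side close to its target. It could suppress the kinase completely, leading you to dismiss a real block as an artifact.

You can see the scale from the uncapped fraction, 1/(1 + C/K). Here C is the segment's effective concentration and K is its dissociation constant when untethered. If C were 5 mM, a segment weakened to a K of 0.5 mM would still cover about nine sites in ten.

I would not rely on the adaptor to rescue it. The segment imitates a partner, so a change that makes the surface bind partners better may make it bind the segment better too. A mutant that looks harmless in solution could inhibit on liposomes.

First, check on a structural model that your flexible linker lets the segment dock in its native orientation. Keep that linker in the control, and rearrange the segment's residues so that the main contacts no longer line up with their pockets.

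Next, assay unfused, native-tail and scrambled-tail kinase at equal concentrations, in replicate, with the exact protein form, adaptor, liposomes and buffer you intend to use. Repeat this check whenever one of them changes.

If the native tail inhibits and the scramble behaves like unfused kinase, accept the block as specific. If the scramble also inhibits, withhold judgment until you can test another scramble and the linker alone, which will help separate chance binding from harm done by the fusion.

The precedent is limited to one protein and one scramble, without direct measurement of tail binding, so your liposome comparison is the real test. Also check whether the adaptor uses this surface, because inhibition alone will not tell you which partner you have blocked.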